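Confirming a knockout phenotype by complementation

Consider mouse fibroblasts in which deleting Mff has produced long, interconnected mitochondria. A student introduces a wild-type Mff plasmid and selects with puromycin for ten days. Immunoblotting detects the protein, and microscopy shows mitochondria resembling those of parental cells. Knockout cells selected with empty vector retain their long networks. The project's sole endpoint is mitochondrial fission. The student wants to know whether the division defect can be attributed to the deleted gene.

A selected add-back needs special scrutiny when it is meant to restore MAVS-dependent interferon induction. Stably expressed wild-type Mff can become heavily phosphorylated at the AMPK site serine 146, leaving IFN-β low even though the protein is present and mitochondria divide. Such experiments call for a phosphorylation check and for transient expression or the S146A mutant.

Here, however, fission is the only function being tested. Phosphorylated Mff supports fission, so the modification does not mask this rescue, and mitochondrial shape is an appropriate readout. The stable wild-type line is the right tool.

The student should proceed with ordinary complementation analysis. Parental, empty-vector and add-back cells are grown in the same medium and imaged with identical settings. Mitochondrial length and connectivity are scored blind, with independent cultures serving as replicates. Mff abundance is compared with the parental level, since a large excess can fragment the network. A reproducible return toward parental morphology, absent with empty vector, supports the conclusion that losing Mff caused the division defect.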